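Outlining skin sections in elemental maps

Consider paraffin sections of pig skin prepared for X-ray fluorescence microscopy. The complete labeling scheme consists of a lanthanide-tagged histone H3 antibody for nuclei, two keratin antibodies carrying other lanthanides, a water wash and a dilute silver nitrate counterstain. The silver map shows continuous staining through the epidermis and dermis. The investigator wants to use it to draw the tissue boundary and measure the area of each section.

Silver counterstaining calls for caution when a section has also received an iridium DNA intercalator, because the two can form flakes that add false signal to both the outline and the nuclear channel. In this preparation, nuclei are labeled by an antibody and no iridium is present, so that interaction cannot occur. Use the silver map in the ordinary way. Set a threshold separating tissue from bare support, inspect the resulting boundary against the image, and multiply the number of tissue pixels by the area of one pixel.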